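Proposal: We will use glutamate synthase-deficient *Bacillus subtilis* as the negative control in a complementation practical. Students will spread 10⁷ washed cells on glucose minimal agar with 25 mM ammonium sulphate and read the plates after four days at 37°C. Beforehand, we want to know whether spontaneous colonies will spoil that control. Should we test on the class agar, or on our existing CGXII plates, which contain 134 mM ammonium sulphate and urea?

Review: Glutamate carried over from the starter culture is the obvious concern, but washing deals with it.

More interesting is that a recipe made for the native pathway will be judging weaker substitutes. Borrowed settings can hide real capacity, as when a labelling-vector dilution that lights up hippocampal neurons leaves infected cerebellar ones dark. Indeed, this strain has an inefficient bypass that readily yields colonies on ammonium-rich agar and is missed at 25 mM.

That misleads only someone who takes empty plates to mean that no bypass exists. You are asking what will grow on the students' plates, and a mutant that cannot form a colony there cannot spoil their control. CGXII would overstate their background. Use the class agar, with the class inoculum, and count on day four.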